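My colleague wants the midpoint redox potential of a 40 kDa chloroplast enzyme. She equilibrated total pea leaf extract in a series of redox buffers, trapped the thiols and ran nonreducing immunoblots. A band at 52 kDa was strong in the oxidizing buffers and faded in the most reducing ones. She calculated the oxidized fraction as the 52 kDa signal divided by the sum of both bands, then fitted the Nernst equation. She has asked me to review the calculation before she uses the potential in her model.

In total leaf extract, the Rubisco large subunit (RbcL) runs at 50–55 kDa and can give more nonspecific antibody signal when it is not reduced. Her numerator may therefore measure background, and even a smooth curve would not show that the potential belongs to her enzyme.

Before fitting, she should overlay the signal on a total protein stain of the same membrane and provisionally exclude any band matching RbcL in position and shape. She should then test oxidized, unreduced samples with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco. Persistence in a knockout, if she can obtain one, would show that the band is off-target. She should also check whether the monomer weakens as the upper band grows. If it stays constant, background is more likely.

The effect is documented for very few antibodies, and a real complex could comigrate, so these checks matter. If she finds a verified monomer doublet, she can fit faster / (faster + slower) instead. For now, the potential should stay out of her model.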